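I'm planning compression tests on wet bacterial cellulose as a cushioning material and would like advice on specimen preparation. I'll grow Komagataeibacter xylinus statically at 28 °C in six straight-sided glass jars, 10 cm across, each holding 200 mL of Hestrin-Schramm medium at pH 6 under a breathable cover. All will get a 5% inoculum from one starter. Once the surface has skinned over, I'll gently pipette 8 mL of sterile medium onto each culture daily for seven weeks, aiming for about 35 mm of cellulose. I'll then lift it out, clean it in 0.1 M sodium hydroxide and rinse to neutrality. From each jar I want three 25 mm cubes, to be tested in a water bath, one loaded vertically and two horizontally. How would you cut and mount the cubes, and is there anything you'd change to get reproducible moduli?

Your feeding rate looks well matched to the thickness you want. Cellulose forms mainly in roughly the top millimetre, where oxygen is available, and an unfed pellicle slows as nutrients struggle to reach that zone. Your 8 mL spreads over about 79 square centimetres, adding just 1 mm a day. A cube needs that thickness in one piece, however, so will each day's growth join the last? If medium covers a mat that is free to sink, the bacteria could start afresh at the new air surface. Reasoning only raises that possibility. A small amount of experimental evidence indicates that even millimetre feeds tend to leave a floating pellicle as a pile of unbonded sheets, and that anchoring the first layer in mesh keeps it whole. Openings near 1 mm let cellulose grow in yet peel off, whereas it merely rests on very fine mesh.

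I would hang such a stainless mesh rigidly and level in every jar, fill until the meniscus meets it, and begin feeding once the skin has formed within it. At harvest, push sideways on an offcut to confirm that its layers do not slide.

Cut the cleaned cubes from mid-thickness without squeezing, mark their tops, and compress them unglued in the bath, using the same seating load, rate and fitting range throughout.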